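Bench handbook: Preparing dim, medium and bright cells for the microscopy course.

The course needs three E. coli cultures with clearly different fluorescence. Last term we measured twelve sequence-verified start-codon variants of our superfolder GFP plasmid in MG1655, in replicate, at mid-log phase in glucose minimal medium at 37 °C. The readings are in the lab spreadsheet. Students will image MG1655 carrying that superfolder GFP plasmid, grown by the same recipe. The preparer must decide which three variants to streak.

1. Choose directly from the spreadsheet. Codon rankings become unreliable when transferred to a different coding sequence, but these were measured on the very gene, plasmid and host that the class will use. No new screen is needed.
2. Take three variants whose readings are above background and separated by much more than the replicate scatter, so students can distinguish them.
3. Streak the stocks and follow the recorded growth recipe, since the readings apply to those conditions.
4. Set the exposure on the brightest culture and hold it fixed, so the images are comparable.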